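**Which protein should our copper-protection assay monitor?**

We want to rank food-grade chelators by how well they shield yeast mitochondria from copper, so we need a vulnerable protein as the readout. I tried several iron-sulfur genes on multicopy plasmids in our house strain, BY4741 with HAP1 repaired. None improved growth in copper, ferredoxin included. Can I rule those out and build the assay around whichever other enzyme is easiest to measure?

Keep them on the list and get the unrepaired parent out of the freezer. Extra ferredoxin protects ordinary BY4741 against copper, but that advantage disappears with functional HAP1 and is also undetectable in W303. Better-equipped mitochondria may simply have no use for more. If you choose a readout from your negatives, you could end up ranking chelators on a protein irrelevant to growth.

Here is what I would do.

1. Move the candidates, in pCM190, into plain BY4741 and leave out doxycycline. This change of host matters most. Resist weakening it further: without methionine sulfoxide reductases the protection goes away, and without SOD2 extra ferredoxin makes matters worse.
2. Grow in yeast nitrogen base, 2% glucose and the necessary supplements. Cluster assembly is essential on glucose, and respiratory medium could shift the limiting target.
3. Adjust copper nitrate until empty-vector cells double in roughly seven hours. Start around 0.6–1.1 mM.
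4. Set exponential cultures to OD600 0.1 and read growth at 30°C, plus and minus copper, in three or more independent runs.
5. Convert to rates with ln(2)/doubling time and subtract the vector rate. Also divide that difference by fold overexpression, measured by qRT-PCR.
6. Check hits and important negatives using partial loss-of-function alleles at a dose that hardly slows wild type. This is also the better route if you are tied to the house strain. Retest plasmid hits there, but keep them even if protection fades.
7. Load cells with iron-55, wash it out, incubate with or without copper, then immunoprecipitate and count, allowing for protein recovery. This separates damaged proteins from helpful neighbors.
8. Confirm that overexpression restores something essential downstream, such as Rli1-dependent export of ribosomal subunits.

Then rank your chelators by iron retention in the validated protein. The Hap1 effect is thinly documented, and only for ferredoxin with copper, so run parent and repaired strains side by side first.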